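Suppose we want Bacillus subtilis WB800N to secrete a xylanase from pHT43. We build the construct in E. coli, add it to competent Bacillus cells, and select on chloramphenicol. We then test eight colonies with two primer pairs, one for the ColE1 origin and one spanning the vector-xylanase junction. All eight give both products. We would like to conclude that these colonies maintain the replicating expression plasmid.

Selection and PCR respond to a sequence wherever it resides. We must therefore ask which cells could produce these observations.

Start with the untransformed host. WB800 and WB800N inherited a pBR322-derived plasmid at ispA, including bla, the ColE1 origin, much of tetA, and cat, which neo disrupts in WB800N. The origin product is thus expected before transformation.

Next, consider uptake. DNA enters as linear single strands, and rebuilding a circle usually requires a rare multimer. Shared sequence opens a second route, recombination with the chromosome. Gaining intact cat explains resistance, and integrating the cassette also explains the junction product. How often this happens has not been measured.

Since all three observations can arise without free plasmid, we must either remove the homology, using a clean host such as KO7, or detect the plasmid itself. For the latter, treat restreaked candidates and untransformed WB800N with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep. Compare uncut and digested DNA with the original construct. Require free plasmid and the full fragment pattern, with neither in the host lanes.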